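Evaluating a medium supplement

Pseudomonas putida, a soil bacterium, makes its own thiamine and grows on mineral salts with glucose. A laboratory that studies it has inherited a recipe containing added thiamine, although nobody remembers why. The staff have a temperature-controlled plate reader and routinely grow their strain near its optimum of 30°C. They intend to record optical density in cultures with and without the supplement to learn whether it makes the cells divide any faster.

The usual approach is to compare the two media at the optimal temperature, but matching curves there cannot show that the vitamin is never useful. Even costly synthesis need not limit growth, and whether it does can change with temperature. In Staphylococcus aureus, biotin can make no detectable difference at 37°C yet raise the growth rate by about half at 30°C. Results vary among laboratories, and other species and vitamins may behave differently, so the response of P. putida must be checked directly.

Begin with temperature, because this choice can decide whether there is anything to see. Pilot both media below, at and above the organism's own optimum, for example at 22, 30 and 35°C. The 30°C that is cool for a staphylococcus is not cool for this strain.

Next, prepare the base medium from thiamine-free ingredients in clean vessels. Streptavidin, which is used to strip biotin from media, will not remove thiamine. Wash the inoculum and dilute it heavily to limit carryover. A starting OD600 of 0.0001 is a reasonable first try. Compare no addition with the recipe's thiamine concentration, using 500 µL per well in a shaken 48-well plate read every 15 minutes. These volumes and densities can be adapted.

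Let the slower culture set the length of each run:

time = lag + doubling time × log2(target OD/starting OD)

Subtract the blank, fit ln(OD) against time over each curve's exponential phase, and calculate doubling time as ln2/slope. Repeat with independent cultures, and state the medium and temperature beside every value.

If a thiamine synthesis mutant is available, include it. It should grow only when supplemented. When that control behaves properly but the wild type is indifferent to thiamine, try another temperature before starving the inoculum or declaring the supplement useless.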